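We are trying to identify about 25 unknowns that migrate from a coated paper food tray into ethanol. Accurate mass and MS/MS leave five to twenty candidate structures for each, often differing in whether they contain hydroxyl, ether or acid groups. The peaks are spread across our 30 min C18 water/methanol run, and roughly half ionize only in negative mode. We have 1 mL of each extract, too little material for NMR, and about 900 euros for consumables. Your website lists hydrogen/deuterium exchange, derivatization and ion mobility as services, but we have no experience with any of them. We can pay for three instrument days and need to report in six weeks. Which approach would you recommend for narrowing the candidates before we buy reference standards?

I would use hydrogen/deuterium exchange, rerunning your existing LC method in D2O and methanol-OD. It counts the exchangeable hydrogens on all 25 unknowns in either polarity and uses only a few microlitres per injection. Hydroxyl and acid groups each contribute one, while ethers and esters contribute none.

On a 2.1 mm column at 0.2 mL/min, each run takes about 9 mL including re-equilibration. Allow roughly 600 euros for 100 to 150 mL of each solvent, subject to a quote. Buy CH3OD, since the more expensive CD3OD adds nothing here.

I would divide the instrument time as follows:

- On day one, run the extracts, a migration blank and a few known acids, alcohols and ethers in ordinary solvents. Repeat at a second pH, comparing 0.1% formic acid with 5 mM ammonium acetate. Carboxylic acids usually elute earlier near neutral pH, which helps distinguish them from alcohols with the same count.
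- On day two, run the deuterated method in both polarities with MS/MS, first checking that the known compounds exchange fully. Most retention times barely change, but long-chain anionic surfactants in a final methanol hold may elute minutes earlier, so start MS/MS windows for any peaks in the hold about two minutes before the gradient ends.
- Keep day three for ambiguities after reviewing the data.

Each deuterium adds 1.0063 Da. For n exchangeable hydrogens, expect n minus one shifts for deprotonated ions, n plus one for protonated ions and n for sodium adducts. An acid with no other exchangeable hydrogen therefore shows no shift in negative mode.

Derivatization is the best follow-up if acid versus hydroxyl remains unresolved. Treat 50 µL of extract with 3-nitrophenylhydrazine and EDC to tag acids, remembering that aldehydes and ketones also react. Ion mobility is more useful when you have reference collision cross sections, since predicted values often cannot distinguish close isomers.

Before booking, count the exchangeable hydrogens in every candidate to see which lists will shrink, as positional isomers will usually remain tied. Include ethyl esters, which can form during migration into ethanol. Aim to order standards by week three to leave time for delivery and confirmation.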